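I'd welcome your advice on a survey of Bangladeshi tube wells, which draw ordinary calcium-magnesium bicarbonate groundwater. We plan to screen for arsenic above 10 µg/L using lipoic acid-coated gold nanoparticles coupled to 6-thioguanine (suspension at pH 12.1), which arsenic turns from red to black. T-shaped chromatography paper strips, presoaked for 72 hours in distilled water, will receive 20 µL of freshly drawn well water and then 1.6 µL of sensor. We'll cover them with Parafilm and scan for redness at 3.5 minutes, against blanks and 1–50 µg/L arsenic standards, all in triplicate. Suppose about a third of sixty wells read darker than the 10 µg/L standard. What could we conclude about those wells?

You could not yet conclude that those wells exceed 10 µg/L, because their hardness alone could darken the strips.

Lipoic acid keeps gold particles apart through its negatively charged carboxylates. Calcium and magnesium screen and bridge those charges, causing the same aggregation and colour change that you attribute to arsenic. Such groundwater typically holds roughly millimolar concentrations of these ions, enough to aggregate many carboxylate-coated particles and around ten thousand times your arsenic threshold of 0.13 µM. Sodium and potassium add weaker screening. Well water makes up over 90% of the mixture, so there is almost no dilution, and the alkaline sensor may also encourage local carbonate precipitation. Blanks and standards in purified water miss all this, while triplicates simply repeat the bias. A third of wells being positive is plausible in Bangladesh, but that does not validate the readings.

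Before surveying, test arsenic-free water with matching major ions, with and without arsenic spikes. If the unspiked water darkens, you will need a validated cation-removal step. Confirm dark wells and a selection of red ones by ICP-MS or hydride-generation atomic absorption before labelling any well.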